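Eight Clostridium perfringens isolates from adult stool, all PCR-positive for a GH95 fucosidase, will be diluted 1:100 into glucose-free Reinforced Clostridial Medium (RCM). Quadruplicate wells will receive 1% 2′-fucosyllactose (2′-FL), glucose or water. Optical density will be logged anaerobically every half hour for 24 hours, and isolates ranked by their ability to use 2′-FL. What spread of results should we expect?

This design varies the strain and the sugar, but treats the base beneath them as neutral. When something common to every sample keeps a trait from showing, unlike organisms look alike, and their agreement is easily mistaken for strong evidence.

Here the common element is RCM, and you may well see no spread in benefit at all. In this medium C. perfringens tends to level off within about 12 hours, with or without 2′-FL. Beside good glucose curves, that would suggest eight non-users with defective fucosidases. Yet strains behaving this way can consume some or all of the sugar in yeast-Casitone medium. This rests on limited observations, with no known mechanism, so each isolate needs its own test:

1. Duplicate the layout in yeast-Casitone medium (YCFA without fatty acids), add uninoculated wells to both, and extend logging to 48 hours.
2. Within each medium, subtract the area under the water curve from that under the 2′-FL curve.
3. Check sugar disappearance by thin-layer chromatography, even where curves coincide, and compare acetate and butyrate with the water controls.
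4. Before taking negatives into further media, check both for a GH95 signal peptide and for a fucosyllactose transporter. Either makes masking plausible, whereas the PCR band alone says little.
5. Rank isolates separately for each medium, counting substrate loss with extra growth or fermentation as use.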